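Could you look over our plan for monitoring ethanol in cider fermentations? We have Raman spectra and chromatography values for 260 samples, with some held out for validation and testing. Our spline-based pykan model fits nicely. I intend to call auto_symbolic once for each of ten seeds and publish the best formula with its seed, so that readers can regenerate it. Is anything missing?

Rerun the identical extraction about six times for at least three seeds, including your worst and the one you'll publish, using both shared and fresh processes. Even when the network reproduces, conversion can return a good formula once and nonsense next time, and one stable seed cannot vouch for another. Save each formula and publish its coefficients.

Compare formula predictions e with network predictions n on validation samples: fidelity = 1 − Σ(e − n)²/Σ(n − mean(n))². Provisionally reject values under 0.5, check ethanol accuracy too, and report within-seed and between-seed spread and failures separately.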